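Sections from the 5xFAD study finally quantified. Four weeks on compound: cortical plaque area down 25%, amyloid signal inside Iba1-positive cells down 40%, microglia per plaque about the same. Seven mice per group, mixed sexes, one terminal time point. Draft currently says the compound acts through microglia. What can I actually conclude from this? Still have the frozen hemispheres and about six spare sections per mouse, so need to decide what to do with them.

You can conclude that treated mice had less cortical plaque and less amyloid within Iba1-positive cells, with no detectable change in clustering, assuming the differences hold with mouse as the unit. You can't yet say the compound acts through microglia. Lower internal signal could reflect faster degradation, reduced uptake or simply less amyloid available, and 40% is not necessarily distinguishable from 25% with seven mice.

I'd write: "Treatment reduced cortical plaque area and microglia-associated amyloid without detectably altering microglial number per plaque."

First, reanalyse the existing images blind. Normalise internal amyloid to microglial volume and local plaque load, comparing plaques of similar size. Plot by sex and include it in the model, because female 5xFAD mice generally carry more amyloid and an imbalance could produce this effect.

Then I'd use the tissue in this order:

- Powder the frozen cortex and split it, so that one extraction doesn't consume everything. Measure soluble and guanidine-extracted Aβ40 and Aβ42 by ELISA to confirm the reduction independently.
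- Blot another portion for full-length APP, its C-terminal fragments and sAPPβ. Changes would point towards altered production or transgene expression, your main competing explanation.
- Stain three matched sections per mouse for Iba1, CD68, Aβ and a dense-core dye, and take confocal stacks to measure lysosomal amyloid and plaque compaction. Choose an Aβ antibody that doesn't also recognise APP, as 6E10 does.
- Use one or two sections for LAMP1 to assess neuritic damage, and reserve the rest. Save some powder for Trem2, Clec7a and Cst7 qPCR, remembering that these also track plaque load.

Unchanged APP processing plus altered microglia around size-matched plaques would support "consistent with microglial involvement". A pulse-chase in cultured microglia is the cheapest way to separate uptake from degradation. Claiming mediation needs a new cohort showing that the effect is lost after microglial depletion or deletion of the target in microglia, so I'd soften the draft now.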